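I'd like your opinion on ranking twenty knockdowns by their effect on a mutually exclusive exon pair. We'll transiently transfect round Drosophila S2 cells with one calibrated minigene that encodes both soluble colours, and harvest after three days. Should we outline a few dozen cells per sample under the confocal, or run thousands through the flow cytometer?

Uneven transfection is a small concern, since both colours come from one plasmid and you'll take their ratio. A subtler question is whether a method that ignores position could blend parts of a cell that read differently. Where such parts exist, their mixture affects the result. In fly motor neurons, terminals favour the dominant exon more than somata, for unknown reasons, so the two must be measured separately.

That discrepancy needs a soma and a distant terminal to sample. Your cells have no axons, and the cytometer collects light from each entire cell, so there is no choice of compartment to bias the ranking.

Use flow cytometry. Gate live, single, expressing cells, apply normal compensation and your existing calibration, and rank the median ratios against the control knockdown across independent transfections.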